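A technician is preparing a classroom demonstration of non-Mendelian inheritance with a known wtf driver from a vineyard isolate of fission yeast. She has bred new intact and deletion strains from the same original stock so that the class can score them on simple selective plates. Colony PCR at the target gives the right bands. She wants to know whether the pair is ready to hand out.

**1. What could those bands miss?**
During breeding, gene conversion may have turned another wtf gene into an antidote to this driver. Transmission would then move toward 50%, despite the common ancestry.

**2. What should she check?**
She should fully sequence the closest paralogs, especially antidote-only ones, in both new strains, using unique flanking primers and looking for tracts copied from the driver.

**3. What if she finds one?**
She should use verified stocks or delete it in both parents. Comparing crosses with and without it tests suppression, which sequence alone cannot prove.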